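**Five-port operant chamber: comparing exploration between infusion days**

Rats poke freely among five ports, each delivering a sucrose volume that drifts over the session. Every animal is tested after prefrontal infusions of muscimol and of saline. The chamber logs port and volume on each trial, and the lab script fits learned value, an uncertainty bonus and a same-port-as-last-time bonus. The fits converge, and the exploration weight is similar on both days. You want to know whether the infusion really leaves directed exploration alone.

**Possible cause:** The script remembers only one poke. If rats favor ports used over several recent trials, that perseveration gets scored as dislike of uncertainty, because recent ports are the best known. An infusion that loosens the habit pushes the fitted exploration weight up, which can offset a real decline.

**Diagnosis:** Regress choices on several lags of choices and rewards. Choice effects beyond lag one indicate longer memory.

**Remedy:**

1. Give each port a trace H, zeroed at session start. After every poke, multiply all traces by 1 − α and add α to the chosen port's trace.
2. Predict the next poke with a softmax over β(μ + φU + ρH), taking μ from a Kalman filter.
3. Let the infusion shift both the trace weight ρ and logit α, alongside β and exploration φ, pooling hierarchically across rats.
4. Cross-validate two versions of U under each repetition term: Kalman uncertainty, and the number of different ports visited since this one (0–4, with 4 for unvisited ports). The count may do at least as well.

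**Verification:** Simulated changes in ρ or α alone should leave recovered φ unchanged. The null result may survive refitting. If α is near 1 on both days, the original repetition term was adequate.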